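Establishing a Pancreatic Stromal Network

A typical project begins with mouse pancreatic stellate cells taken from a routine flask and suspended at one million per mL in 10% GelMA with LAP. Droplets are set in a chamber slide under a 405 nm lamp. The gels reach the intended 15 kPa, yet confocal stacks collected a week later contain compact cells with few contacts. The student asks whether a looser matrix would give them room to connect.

Before changing stiffness, stain for viability, because dying cells can look just like confined ones. Even nominally gentle photocuring can be lethal to stellate cells, with radicals from illuminated LAP the likely cause, and extra room will not revive them.

Instead, strengthen their defenses beforehand. For the last two hours in the flask, supply 5 mM N-acetylcysteine, a glutathione precursor, at 37 °C. Remove it with three PBS washes so that the gel still sets, then harvest and crosslink without delay. Protection is incomplete, but branched, interconnected cells should appear by day 7.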